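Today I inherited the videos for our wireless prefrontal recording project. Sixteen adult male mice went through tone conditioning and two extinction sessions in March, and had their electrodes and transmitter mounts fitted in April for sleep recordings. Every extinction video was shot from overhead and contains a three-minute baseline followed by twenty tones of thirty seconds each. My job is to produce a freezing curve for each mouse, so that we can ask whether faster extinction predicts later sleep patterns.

A rushed curve made with the software's default settings could count quiet grooming as freezing, or miss real freezing because flickering pixels register as movement. Calibration against a human scorer deals with those errors, provided a human can recognize freezing in the footage.

That condition can fail when a mouse wears a transmitter and battery on its head. It may sit nose down or lean the device against a wall, and then nobody can reliably tell fear from rest. Such an experiment needs a side-view pilot, and possibly lighter equipment or separate animals for behavior. But these sessions were filmed in March, and surgery came in April. The mice in my videos carry nothing, so I can score them in the standard way.

1. I will check that lighting, frame rate, and camera position are consistent, and align the tone times with each video.

2. I will define freezing as the absence of all movement apart from respiration, lasting one second or longer, and keep that definition throughout.

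3. I will label clips by hand from several mice, covering baseline, early tones, and late tones, with animal identity and session hidden from me.

4. I will tune the motion threshold on half of those clips and test it on the remainder, looking at the disagreements for grooming or video noise.

5. I will lock the settings and process all the sessions. On the first extinction day, I will check that immobility is low during baseline and climbs with the early tones.

6. For each tone, I will calculate percent freezing as 100 times the seconds spent frozen, divided by 30. I will plot this against tone number for each mouse and show baseline separately.

Those curves can go straight into the comparison with sleep. Hardware fitted afterward gives me no reason to exclude bouts or request another cohort.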